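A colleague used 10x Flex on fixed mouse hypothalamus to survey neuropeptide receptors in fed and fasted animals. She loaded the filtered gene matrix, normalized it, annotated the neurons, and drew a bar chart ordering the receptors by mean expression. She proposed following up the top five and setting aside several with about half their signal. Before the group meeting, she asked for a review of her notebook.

Flex probes aimed at the same gene can yield counts more than a hundredfold apart, and one or two often carry the total. A receptor with one effective probe could read about a third as high as an equally abundant receptor with three. Her twofold gaps fall within that range, and the gene matrix cannot reveal the problem.

She should reopen the raw probe-by-barcode matrix, select real cells from fed and fasted mice together, and average each probe over them, counting zeros. Next she should plot each mean as a fraction of its gene's highest. She can then discard probes below 0.2, average the survivors within each cell, normalize, and redraw the chart. The same probe list must serve every sample.

Before choosing receptors, she should rerun with cutoffs of 0.1 and 0.3, check that the leading probes label the expected neurons, and look for rare neurons detected by discarded probes. Ratios for barely detected receptors deserve little trust. The new chart is not known to be more accurate, so she should show both and favor candidates that rank well in each.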